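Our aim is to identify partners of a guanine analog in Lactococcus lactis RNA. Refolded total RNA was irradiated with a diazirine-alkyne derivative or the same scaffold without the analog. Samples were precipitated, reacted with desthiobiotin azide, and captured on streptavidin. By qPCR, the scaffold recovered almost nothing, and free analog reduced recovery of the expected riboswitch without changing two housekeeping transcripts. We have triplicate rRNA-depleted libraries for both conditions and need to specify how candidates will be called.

The standard analysis treats enrichment over the ligand-free control as evidence of binding, and its weakness is that heavy nonspecific capture can conceal real targets. That is a concern when desthiobiotin is already on the probe during irradiation, because weak contacts made by the tag or linker can become covalent. In our samples, desthiobiotin arrived after irradiation and precipitation, so it could not have steered crosslinking. We will use the standard analysis with the existing libraries.

We will count reads per transcript, normalize for library size, and test the three probe replicates against the three scaffold replicates. Candidates must have a log₂ fold change above 0.5 and an adjusted p below 0.05. We will not demand large changes, since a true target may rise less than twofold. Poorly covered transcripts will be reported as unresolved.

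Each candidate will then be checked by RT-qPCR with and without free analog. With f as the reserved input fraction, percent input equals 100 × f × 2^(Ct_input − Ct_pulldown). We will accept candidates whose recovery falls while housekeeping recovery holds steady.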